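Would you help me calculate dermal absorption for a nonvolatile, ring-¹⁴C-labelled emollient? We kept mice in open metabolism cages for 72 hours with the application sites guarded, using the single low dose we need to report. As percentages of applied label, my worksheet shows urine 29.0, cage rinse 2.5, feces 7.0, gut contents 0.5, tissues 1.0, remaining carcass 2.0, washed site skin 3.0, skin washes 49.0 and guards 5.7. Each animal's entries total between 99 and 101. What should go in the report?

You can report 42% absorbed, using the ordinary sum.

That sum runs low when animals convert absorbed label to CO₂ that nobody collects. This can happen in dermally dosed mice even if rats exhale almost nothing, and it leaves a hole in the mass balance. Your entries add to 99.7%, with essentially complete recovery in every animal, so there is no room for an important loss in breath. You have no need to repeat the work with air traps.

1. Add the excreted label. Urine, cage rinse and feces give 29.0 + 2.5 + 7.0 = 38.5%. The rinse belongs here because it recovers excreta that dried on the cage.
2. Add the label remaining inside the animals. Gut contents, tissues and carcass give 0.5 + 1.0 + 2.0 = 3.5%. With the site guarded against licking, label in the gut can be treated as having entered through the skin.
3. Combine these for the absorbed dose: 38.5 + 3.5 = 42.0%.
4. Show the 3.0% in washed site skin separately as potentially absorbable. If your reviewer wants it included, give 45.0% and label it as absorbed plus potentially absorbable.
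5. Add washes and guards for the unabsorbed dose: 49.0 + 5.7 = 54.7%.
6. State the recovery: 42.0 + 3.0 + 54.7 = 99.7%. This meets the 90–110% target, and the missing 0.3% is less than a hundredth of the absorbed amount.
7. Repeat these sums for each mouse, and give the mean and standard deviation of each category, along with the dose, vehicle, treated area and contact time.

Your summary can read: "Over 72 hours, 42.0% of the applied radioactivity was absorbed, and a further 3.0% remained in washed skin at the application site. Expired air was not collected, and total recovery was 99.7%."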